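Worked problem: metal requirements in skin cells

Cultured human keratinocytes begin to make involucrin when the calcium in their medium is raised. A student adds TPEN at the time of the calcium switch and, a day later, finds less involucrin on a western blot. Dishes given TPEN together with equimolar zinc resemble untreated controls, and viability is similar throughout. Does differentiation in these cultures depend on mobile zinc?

Such a pattern arises whenever a process needs a metal that empty TPEN can remove. Copper qualifies, even when tightly buffered, because oxygen converts TPEN-bound Cu(I) to the more firmly held Cu(II). This chemistry is established in buffer and should be assumed possible in incubators. Zinc leaves TPEN slowly, so loading the chelator protects copper too. The blot therefore leaves the metal unidentified.

The informative experiment has four parallel treatments: vehicle, TPEN, PSP-2, and PSP-2 loaded with one equivalent of Cu(I). PSP-2 crosses membranes and selectively binds Cu(I), so impermeant bathocuproine disulfonate cannot replace it. Titrate all treatments for viability over the full day, beginning below 1 µM for TPEN, and check metal losses by elemental mass spectrometry if material permits.

Loss of involucrin with free PSP-2, but not its complex, implicates copper without excluding zinc. If PSP-2 lowers copper yet spares involucrin, zinc gains support, although iron and manganese remain possible until imaging or transporter experiments distinguish them. An active complex suggests effects unrelated to metal removal.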